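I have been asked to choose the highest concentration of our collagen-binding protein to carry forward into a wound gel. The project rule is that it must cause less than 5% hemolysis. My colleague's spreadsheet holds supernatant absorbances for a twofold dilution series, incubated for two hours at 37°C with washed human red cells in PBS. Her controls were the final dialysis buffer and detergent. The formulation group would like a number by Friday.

The concentration I choose depends on where the curve crosses 5%, and that depends on what I call zero. Dialysate matches the salts, but it contains no protein. Washed cells can lyse in such a buffer, while protein can shield them. If ours does, subtracting dialysate removes too much, and I could approve a concentration that actually fails. A baseline error of a few percent of full lysis would use up most of our allowance.

The spreadsheet has no inert-protein wells, so I need a new plate.

1. I will prepare bovine serum albumin (BSA) in that dialysate, matching our protein's molarity at every dose. If their molecular weights are far apart, I will add a series matched by mass.
2. I will incubate both proteins, dialysate alone and the detergent control together, using one cell suspension.
3. I will pellet samples and read supernatant hemoglobin at the start and at two hours. If the BSA wells climb substantially, I will titrate BSA, get fresher cells or shorten the run.
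4. At each dose, I will calculate 100 × (A_test − A_BSA) / (A_detergent − A_BSA), taking the BSA absorbance from that same dose. Dialysate gets its own column in the report.
5. If a small excess decides the cutoff, I will check that it grows with dose and holds against a second inert protein. Ours could merely be a poorer protector than albumin.

I cannot borrow a correction factor, because this effect rests on practical observation and has no established typical size. If dialysate and BSA agree on my plate, the choice of zero hardly matters. If dialysate reads higher, it cannot serve as zero.

The formulation group will get the highest tested concentration below the point where hemolysis reaches 5% against matched BSA. Until then, I cannot pass a dose just because it reads like dialysate.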